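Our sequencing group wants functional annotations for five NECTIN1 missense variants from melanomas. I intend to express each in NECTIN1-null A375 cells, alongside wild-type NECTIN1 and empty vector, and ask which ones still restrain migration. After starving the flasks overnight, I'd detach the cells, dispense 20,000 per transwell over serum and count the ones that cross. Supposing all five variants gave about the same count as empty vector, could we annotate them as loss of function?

You could not, because fully functional NECTIN1 would be expected to look the same. A375 cells with their own intact NECTIN1 migrate about as much as knockouts when they meet a gradient straight after detachment or are seeded sparsely. This is probably because they lack adherens junctions. Starving the flasks won't substitute for settling on the insert, since detachment breaks the contacts made there.

Base the annotations on an assay in which working NECTIN1 makes a visible difference.

1. Add parental A375 cells to your panel, and verify that the variants and the wild-type construct are expressed at comparable levels.

2. Dispense 40,000 cells into each 6.5 mm transwell with 8 µm pores, preparing additional transwells for inspection.

3. Do the starvation on the membrane, for 12 hours, with no serum in either chamber. Exclude IGF1 and insulin, which suppress junction formation in A375. This period at high density is the main change to your plan.

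4. When it ends, use the additional transwells to assess viability, stain junctions and count how many cells of each line are already on the underside.

5. Shift the assay transwells into medium containing serum for 6 hours.

6. Count the undersides, take away the numbers from step 4, and compare absolute migration across independent runs.

7. Read the reference lines first. Parental cells should have junctions and migrate less than the empty-vector knockouts. If they lack junctions, correct the culture conditions and repeat, because restraint by junctions has not been tested. If the parental cells behave but your wild-type construct fails to rescue, fix the construct or its expression before scoring variants.

Once wild type and empty vector separate reproducibly, score variants that match wild type as retaining this activity. Annotate those that are properly expressed and still match empty vector as loss of function for migration restraint under these conditions.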